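A worm biologist who sees a dye fill three neurons in a row would naturally take them for the trio familiar from *Caenorhabditis elegans*. In its relative *Pristionchus pacificus*, all three names would probably be wrong. One cell seems to have acquired the ability to take up dye and another to have lost it, leaving the picture unchanged. Recognising a pattern tells us little until we know what else can produce it.

Now take a job in a different sort of laboratory.

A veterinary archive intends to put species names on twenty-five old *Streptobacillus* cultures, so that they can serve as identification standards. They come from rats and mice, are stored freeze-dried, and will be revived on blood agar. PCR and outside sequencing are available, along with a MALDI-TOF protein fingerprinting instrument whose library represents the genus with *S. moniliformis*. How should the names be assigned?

Like the worm biologist, the curator has a guide drawn from one species and specimens that may mimic it. Protein peaks stand in for the dyed cells, and a close relative producing similar peaks would inherit the familiar name. As a standard, it would then pass that error to every user.

How close is close enough has to be learned from the bacteria. Distant relatives fail clearly, but a separate species with about 89% genome identity can reach the accepted score of 2.0 and pass both diagnostic PCRs. Together those tests establish only the genus. Because laboratories' experiences vary, the archive should check its own holdings.

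Start every label as "*Streptobacillus* sp." Build a family tree from the genes *groEL*, *recA* and *gyrB*, including the type strains that define each species, and name only cultures inside a confirmed cluster. Where doubt remains, compare genomes, requiring at least 95–96% average nucleotide identity to the type strain.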